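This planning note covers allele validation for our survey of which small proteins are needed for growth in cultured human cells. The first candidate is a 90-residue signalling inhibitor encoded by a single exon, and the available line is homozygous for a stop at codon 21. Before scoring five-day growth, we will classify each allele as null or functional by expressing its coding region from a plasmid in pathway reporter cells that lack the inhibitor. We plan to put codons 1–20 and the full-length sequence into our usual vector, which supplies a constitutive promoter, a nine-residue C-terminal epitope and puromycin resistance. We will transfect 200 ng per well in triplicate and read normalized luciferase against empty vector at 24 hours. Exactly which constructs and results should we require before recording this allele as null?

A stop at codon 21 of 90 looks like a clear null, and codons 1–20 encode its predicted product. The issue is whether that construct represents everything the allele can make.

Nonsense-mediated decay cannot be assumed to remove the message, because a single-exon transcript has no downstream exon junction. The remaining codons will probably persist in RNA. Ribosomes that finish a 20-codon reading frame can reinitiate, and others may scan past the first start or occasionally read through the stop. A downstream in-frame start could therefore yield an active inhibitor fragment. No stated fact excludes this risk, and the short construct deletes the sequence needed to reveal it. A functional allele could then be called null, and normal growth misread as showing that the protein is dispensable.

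The next question is whether the short construct even reproduces the upstream product. The cells make twenty residues with a free end, whereas the vector adds nine more, lengthening the peptide by nearly half. Twenty residues can hold a binding motif, and an adjacent epitope could obstruct it. The fusion might then be inactive while the real peptide still inhibits, even with no downstream start. Active tagged wild type would not exclude this, because its epitope lies seventy residues further along. Nor would a blot, which shows only that a fusion accumulates and cannot see an untagged peptide.

The required constructs are therefore empty vector, full-length wild type, and the entire coding region carrying the actual codon 21 stop, so that nothing is fused to the peptide. Both inserts should retain the native leader and start context.

Record the allele as null only if wild type clearly represses and the stop allele matches empty vector within a preset margin across independent transfections. As one precaution, confirm comparable transcript levels. Reproducible repression means that normal growth cannot establish dispensability. Confidence in this design is high, but the stated facts cannot predict whether the peptide is active.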